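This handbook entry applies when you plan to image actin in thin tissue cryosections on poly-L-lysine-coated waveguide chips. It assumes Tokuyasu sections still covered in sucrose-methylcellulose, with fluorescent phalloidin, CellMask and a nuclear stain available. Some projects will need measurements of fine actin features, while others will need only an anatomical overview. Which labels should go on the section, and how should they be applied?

Omit CellMask whenever you need clean actin images. Together with phalloidin it can produce dense bright surface spots, of unknown cause, that phalloidin alone does not. Exchanging Atto647N phalloidin for Atto565 does not help.

1. Wash three times for 10 minutes in PBS to remove cryoprotectant. Placenta and kidney can be washed at 37 °C, but other samples may need adjustment.
2. Label actin for 15 minutes with Phalloidin-Atto565, 1:100 in PBS. Remove unbound stain with two 5-minute PBS washes.
3. Show nuclei with Sytox Green, 1:500 for 10 minutes, and wash likewise.
4. For large structures such as brush borders, co-staining is acceptable because they remain recognizable. Include single-stain controls and inspect bare chip to reveal deposits.
5. If fine measurements require both signals, first compare each stain and the pair in separate wells, imaging all channels identically at low and high magnification. Co-stain if there are no spots, and mask those confined to bare chip. If they overlap tissue, masking could discard real puncta, so try adjacent sections on separate chips.

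If you cannot run that check, quantify actin without CellMask.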